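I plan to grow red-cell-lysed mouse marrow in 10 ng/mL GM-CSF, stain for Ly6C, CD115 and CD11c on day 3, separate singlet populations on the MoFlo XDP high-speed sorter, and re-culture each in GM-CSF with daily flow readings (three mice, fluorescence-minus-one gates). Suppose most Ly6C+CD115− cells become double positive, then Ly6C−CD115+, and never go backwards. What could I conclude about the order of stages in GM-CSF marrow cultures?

The obvious reading is that Ly6C+CD115− cells give rise to double positives, which then mature into Ly6C−CD115+ cells. Could the stress of high-speed sorting have created that order? Sorting can kill some cells and delay others by hours, but it would have to redirect most survivors for days to invent a sequence. That is implausible here, because all three populations already exist before sorting, and gaining CD115 and then losing Ly6C fits ordinary monocyte maturation. Stress might shift the timing slightly. If the three mice agree, I can conclude that the main route in these cultures runs one way, from Ly6C+CD115− through Ly6C+CD115+ to Ly6C−CD115+.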